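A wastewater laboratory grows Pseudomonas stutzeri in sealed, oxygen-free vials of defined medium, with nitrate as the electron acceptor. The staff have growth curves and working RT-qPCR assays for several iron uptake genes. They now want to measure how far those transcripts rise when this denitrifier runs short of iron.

Most people would first omit iron. But transcription needs energy, and nitrate respiration needs iron, so deprived cells may be unable to respond. In nitrate-respiring P. aeruginosa, omission nearly stops growth while barely inducing PrrF or pvdS. Poor growth and low cellular iron therefore cannot establish a response.

It follows that restriction should leave some iron obtainable. Keep 5 µM Fe(II), include 1 mM calcium, and compare 10 µM calprotectin, an Fe(II)-binding protein, against buffer. Results vary between laboratories and may not transfer to P. stutzeri, so verify both growth and induction.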